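Can a measurement invent variety? When biologists copy long and short versions of a gene's message in one PCR, strands from the two can pair into looped hybrids. These appear on a gel as extra bands, easily taken for new versions. The procedure has rearranged what was there into things that weren't.

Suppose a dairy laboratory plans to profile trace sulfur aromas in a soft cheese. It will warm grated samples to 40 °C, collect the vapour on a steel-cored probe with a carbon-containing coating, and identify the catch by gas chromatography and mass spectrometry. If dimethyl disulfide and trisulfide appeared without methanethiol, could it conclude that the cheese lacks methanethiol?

Here too, molecules able to combine pass through a warm processing step before anyone sees them, so the output may include newcomers. Methanethiol stands for the original strands, and the two sulfides for the hybrids, though this change would be chemical, possibly oxidation on steel. The laboratory could dismiss an important odorant and overrate two others.

Absence would therefore be unproven. In fruit, steel-cored probes can overlook methanethiol despite a promising coating, and may boost polysulfide signals. Reports conflict, and cheese needs its own test. Biologists mix their products to recreate hybrids, but here a mixture would conceal conversion, so add methanethiol alone, at about 10 micrograms per kilogram, and watch all three signals. Compare the probe with a thin extraction film plus one glass-jacketed, silicone-coated stir bar, held together in still vapour for 150 minutes at 40 °C, then heated in one tube to release their catch.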